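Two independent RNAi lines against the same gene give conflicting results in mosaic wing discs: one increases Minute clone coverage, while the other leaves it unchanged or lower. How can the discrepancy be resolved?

The usual explanations are that one line knocks down too weakly or that the other has an off-target or insertion effect. I'd measure knockdown first, then settle it with a reagent that doesn't rely on RNAi. Until then, treat the increased coverage as unconfirmed.

Drive each hairpin with en-Gal4 or hh-Gal4 and compare antibody or tagged protein signal between compartments. Failing that, use a ubiquitous driver and qPCR on discs, with primers outside the hairpin. If only the rescuing line depletes well, the other is probably just weak, and UAS-Dicer-2 (for long hairpins) or 29°C may bring it into agreement. If both deplete well, suspect an artefact, and check whether they overlap in sequence, have predicted off-targets or hit different isoforms.

Look up the lines' origins too. Some VDRC KK lines carry an insertion at 40D that misexpresses tiptop and can alter growth, which you can check by PCR. Compare each line with a control hairpin from the same library and landing site, keeping UAS copy number equal.

In the same run, express both hairpins in neutral clones in wild-type discs. Smaller clones point to toxicity or a requirement for the gene, in which case strong knockdown could mask a rescue seen with partial loss. Larger clones suggest a general growth effect. Use about 15 to 20 discs per genotype in each of three independent crosses, heat shocked together and scored blind, because coverage varies enough to create apparent conflicts. Compare both lines and their controls within one sex, since Minute coverage tends to be lower in males and a mostly female sample can mimic rescue. Dcp-1 staining at clone borders will show whether loser death really falls.

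The most decisive test is to restore the gene with an RNAi-resistant transgene, which should reverse an on-target phenotype. A null allele or tissue-specific CRISPR is a good alternative, and a third, non-overlapping hairpin is the quickest fallback. If a validated mutant leaves coverage unchanged and the resistant transgene fails to reverse the increase, drop the rescuing line.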